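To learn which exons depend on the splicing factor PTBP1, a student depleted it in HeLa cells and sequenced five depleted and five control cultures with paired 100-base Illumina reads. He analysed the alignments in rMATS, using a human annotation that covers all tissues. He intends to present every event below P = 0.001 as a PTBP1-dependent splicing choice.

Reads come from expressed transcripts, whereas rMATS templates come from annotated ones. Unexpressed isoforms therefore add comparisons, lengthening the significant list with both real and nonexistent events. An absent path can share a junction with an expressed transcript and probably inherits its changing counts. Since P measures only that change, strict cutoffs cannot remove every false structure. Existence thus needs separate evidence for each path. Match each whole path to a transcript demonstrably present in HeLa, or require split reads at every defining junction, including both inclusion junctions, pooling depleted and control cultures.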